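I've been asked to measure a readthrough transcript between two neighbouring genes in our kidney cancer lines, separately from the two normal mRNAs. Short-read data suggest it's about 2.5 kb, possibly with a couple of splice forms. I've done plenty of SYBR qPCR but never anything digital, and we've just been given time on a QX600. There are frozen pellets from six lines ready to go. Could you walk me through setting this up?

I'd use two-step RT-ddPCR with a probe across the junction joining the two genes, which neither normal mRNA contains. It's much like qPCR, but counting positive droplets gives you copies without a standard curve.

1. Extract RNA with DNase treatment. Reverse transcribe 1 µg per line with random hexamers plus oligo(dT), keeping no-RT controls.

2. Confirm the junctions before ordering probes. Amplify from an upstream gene exon to a downstream gene exon and Sanger sequence the bands, since your splice forms may join differently.

3. Design a 70 to 150 bp assay for each junction, with one primer in each gene. For the normal mRNAs, target regions the readthrough lacks, often the upstream gene's last exon and the downstream gene's first. If there are none, measure the total and subtract the readthrough. Add two reference genes you trust.

4. Set up 20 µL reactions with ddPCR Supermix for Probes (No dUTP), 900 nM primers and 250 nM probe. Try cDNA equivalent to 1, 10 and 50 ng of RNA. Abundant targets may need separate, more dilute wells so that some droplets stay negative.

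5. Generate droplets, transfer them slowly and heat-seal the plate. Run 95 °C for 10 minutes, 40 cycles of 94 °C for 30 seconds and 60 °C for one minute, then 98 °C for 10 minutes, ramping at 2 °C per second. On the first plate, test assays singly over a 55 to 65 °C gradient before combining dyes.

6. Run all six lines in duplicate, with no-template controls, a synthetic junction fragment as a positive, and normal transcript templates to check specificity. Keep concentrated controls away from your setup bench.

7. Accept wells with over 10,000 droplets and set thresholds between the clusters. Report readthrough relative to the references and each parent gene, merging extra wells if positives are scarce.

If probes are too costly, EvaGreen ddPCR works with SYBR-style primers. If the splice forms share the junction and differ far from it, separate them by nanopore sequencing of full-length amplicons, or count droplets positive for both the junction and the variable exon. For that count, make fresh cDNA from intact RNA with SuperScript IV and one gene-specific primer downstream of both sites, since hexamers separate them. Keep under 20% of droplets positive to limit chance pairings. How well the sites stay linked varies between labs, so test a synthetic RNA of known integrity first.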